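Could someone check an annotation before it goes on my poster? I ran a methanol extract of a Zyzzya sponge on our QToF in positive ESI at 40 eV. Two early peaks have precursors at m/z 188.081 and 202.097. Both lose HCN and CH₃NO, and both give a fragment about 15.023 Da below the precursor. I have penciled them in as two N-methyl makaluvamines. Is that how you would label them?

I would label 188.081 "putatively unmethylated" and 202.097 "putative N-methyl", provided the remaining fragments agree.

Your HCN and CH₃NO losses point to unbranched makaluvamines. In that class, the protonated methyl-free core has a calculated m/z of 188.0818, and adding CH₂ gives 202.0975. Your lighter compound thus has no carbon to spare for a methyl substituent.

Its 15.023 Da loss is no contradiction. Makaluvamine I has no methyl group yet loses both •CH₃ and CH₄ at this energy. The core seems to rearrange, though the mechanism is unknown.

Verify your mass offset with a known compound, then overlay the two spectra. Fragments that keep the core and its methyl should be 14.0157 Da higher for the heavier compound. Also consider whether its extra carbon could belong to another substituent.

The evidence behind this approach is limited, so run makaluvamines I and A alongside your extract to see that it distinguishes them. To say which nitrogen bears the methyl, you will need matching retention time and MS/MS from a standard, or NMR.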